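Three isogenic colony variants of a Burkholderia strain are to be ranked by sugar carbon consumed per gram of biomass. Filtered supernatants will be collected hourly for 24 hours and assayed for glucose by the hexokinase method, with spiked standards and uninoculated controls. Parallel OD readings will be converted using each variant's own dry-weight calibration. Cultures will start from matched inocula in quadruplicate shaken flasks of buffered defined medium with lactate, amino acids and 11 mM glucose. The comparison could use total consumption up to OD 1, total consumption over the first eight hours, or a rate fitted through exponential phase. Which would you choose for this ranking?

Glucose at 11 mM is about 2 g/L, or 66 mM carbon. A culture at OD 1 holds perhaps 0.4 g/L dry weight, about 16 mM carbon. Even if glucose supplied all of that at 50% carbon yield, growth would need only around 5 mM, and with lactate and amino acids available it might need 1 or 2 mM. True sugar use could thus be small beside any other process removing glucose.

Burkholderia often has such a process. Many strains oxidise glucose in the periplasm to gluconate and then 2-ketogluconate, which can accumulate outside at millimolar levels and be taken up later. The hexokinase assay counts glucose as gone at the first oxidation, although all six carbons remain in the medium. A variant that converts 8 mM and imports 2 would appear to consume four times as much as one that simply imports 2. Colony variants can differ broadly in regulation, so being isogenic does not guarantee that this cancels.

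The spiked standards cover assay interference, the uninoculated flasks cover evaporation and abiotic loss, and separate dry-weight calibrations handle differences in light scattering. None reveals those acids, and the buffer could conceal the pH drop.

As for the windows, eight hours would catch variants at different growth stages if their lags or rates differ. An exponential-phase rate measures consumption per gram per hour, so it favours fast growers unless divided by growth rate. Consumption up to OD 1, divided by each variant's dry weight gained, is closest to the quantity wanted. But all three inherit the same risk if glucose disappearance is the numerator.

I would choose consumption up to OD 1, and measure gluconate and 2-ketogluconate in the starting filtrates and those bracketing that point. If the acids are negligible beside the glucose lost, rank on glucose alone. Otherwise, subtract their accumulation mole for mole from the glucose lost, convert the remainder to carbon, and rank on that per gram of biomass formed.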